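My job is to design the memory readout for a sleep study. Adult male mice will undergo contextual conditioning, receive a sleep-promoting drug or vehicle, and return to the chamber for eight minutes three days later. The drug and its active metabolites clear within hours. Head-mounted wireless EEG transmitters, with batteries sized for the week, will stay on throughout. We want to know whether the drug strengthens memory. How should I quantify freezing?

Anyone would ask about sedation at the test, but the drug will be long gone. What will still be there is the equipment, riding on an animal whose inactivity I intend to call memory. If carrying an instrument encourages a kind of rest that resembles the response, the readout stops being specific, however carefully I measure it.

A mouse with a wireless transmitter can lower its nose or tilt its head until the device lies on the floor or wall, probably to ease the load. It might be freezing in that position, or just resting. Counting such time would exaggerate memory in both groups and could bury a drug effect, while cutting it would throw away real freezing. I'm tempted to rely on blinded posture review, but a reviewer would face the same ambiguous picture. Even adult males can be unscorable. The evidence is scant, and I can't assume that days of wearing the device will cure it.

So I'll pilot before choosing a method. I'll weigh the transmitter, battery, connector and cement together and pick the lightest, lowest, best-centred arrangement. Then I'll film habituated, unconditioned mice for the full eight minutes, with and without it, from the side as well as overhead. If it causes propping, or more immobility than daily variation explains, I'll try a smaller battery and repeat. Only with normal posture will I calibrate a motion threshold. Otherwise, the equipped mice will supply the sleep data, and a separate cohort without devices, dosed and conditioned identically, will supply the freezing.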